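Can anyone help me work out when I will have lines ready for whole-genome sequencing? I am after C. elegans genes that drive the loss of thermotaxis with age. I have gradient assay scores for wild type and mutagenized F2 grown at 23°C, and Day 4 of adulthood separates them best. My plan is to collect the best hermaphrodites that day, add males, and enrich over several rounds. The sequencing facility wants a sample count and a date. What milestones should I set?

Make offspring recovery your first milestone, because a mutant that leaves no descendants never reaches the sequencer. Males replace the self-sperm that Day 4 animals have largely exhausted, but you can get more progeny by also giving a short FUdR treatment as adulthood begins. People tend to leave it out for fear of permanent sterility, which need not follow if the drug is withdrawn after a day.

1. Measure the gain yourself, since the evidence is slim and the dose may not be optimal. Using the timings below, set up treated and untreated wild type, each with and without males. Record viable progeny per mother and the proportion that breed, and set your collection size from those. Confirm that treated worms still show the thermotaxis decline.
2. Bleach gravid F1 and raise their eggs at 23°C on ordinary seeded NGM.
3. Expose the F2 to 25 µM FUdR starting 48 hours after bleaching.
4. Wash them onto seeded plates without FUdR at 72 hours. Longer exposure has no established benefit.
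5. Run the gradient at 144 hours, with no sodium azide. Avoid postponing it, as the benefit is also unestablished for mating after Day 4.
6. Combine the best performers with unmutagenized Day 1 males.
7. Treat and select their F2 in the same way, continuing until the pool clearly beats wild type of the same age.
8. Found lines from 8 to 16 individuals and assay them on Days 4 and 5.
9. Test young adults with a stimulus giving a half-maximal response, to remove lines that are always better. Check lifespan and self-reproductive span, to remove those that age slowly overall.

Allow roughly two weeks per round, plus validation. Give the facility a firm count only after step 9, and remember that lines from one pool may share a mutation.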